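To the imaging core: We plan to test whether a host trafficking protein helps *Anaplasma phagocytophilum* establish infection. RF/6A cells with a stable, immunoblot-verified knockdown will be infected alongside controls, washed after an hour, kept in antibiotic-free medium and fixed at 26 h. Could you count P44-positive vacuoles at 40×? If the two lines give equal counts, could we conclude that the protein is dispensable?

Reply: The usual objection to a negative result is a failed knockdown, but your immunoblot answers that. We are more concerned that you will judge an opening event from one observation made a day later. While an experiment runs, things are removed and replaced, and an initial difference can disappear. Yeast geneticists meet this when probing silenced DNA with an inducible polymerase. Transcription is strongly blocked at first, but leaks with long exposure, possibly through brief openings in the chromatin, so a late sample understates the protection.

Your record of each successful infection is a vacuole, and that record is perishable. A knockdown that reduced infection but also slowed the loss of vacuoles could finish level with the control. Equal counts would therefore not justify dismissing the protein.

In RF/6A cells, vacuoles start discharging bacteria at about 18 h. Primary vacuoles vanish, small secondary ones appear, and by 26 h counts are about fourfold too low. You can't simply multiply back, particularly if the lines differ. Discharge needs bacterial protein synthesis, so add chloramphenicol to 105 µM in every well at 16 h, and leave it on until fixation at 24–26 h. Confirm that vacuoles are full and perinuclear in both lines, and then compare the counts.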